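A test that ends when fast cases have finished cannot tell slow cases from failures. In mouse marrow cultures, one progenitor type yields its dendritic cells, a kind of immune cell, within a week. Another peaks after two weeks, probably because it has more stages to traverse, and looks unproductive at the standard harvest.

Rat brain slices acquire the ability to weaken their synapses over the hours after cutting. Aged slices acquire it later, possibly through slower calcium changes, so testing both ages at four hours shows a deficit that has largely gone by six.

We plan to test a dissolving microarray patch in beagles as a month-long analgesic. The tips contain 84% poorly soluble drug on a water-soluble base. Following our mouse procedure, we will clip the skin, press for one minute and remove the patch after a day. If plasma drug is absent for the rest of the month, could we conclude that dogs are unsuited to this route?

The mouse supplies the deadline, as the early progenitor and younger slice do, while tip separation in the dog may lag behind it. A blank result could therefore condemn a usable route. Moreover, a culture can be kept longer, but extra blood sampling cannot recover tips removed with the backing. The wear itself must vary.

Drug-rich, poorly soluble tips can take days to dissolve in living minipigs despite working in rats and excised skin. Whether dogs share this delay needs checking in live dogs before any conclusion is drawn.

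1. Assign separate groups to 24 hours, 48 hours and a longer wear.
2. Check used patches for tips and residual drug, and image insertion where possible.
3. Sample plasma around removal, daily for a week, then weekly. If delay is responsible, longer wear should lower residue and prolong exposure.
4. Judge the route at the shortest tolerated wear beyond which residue no longer falls.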